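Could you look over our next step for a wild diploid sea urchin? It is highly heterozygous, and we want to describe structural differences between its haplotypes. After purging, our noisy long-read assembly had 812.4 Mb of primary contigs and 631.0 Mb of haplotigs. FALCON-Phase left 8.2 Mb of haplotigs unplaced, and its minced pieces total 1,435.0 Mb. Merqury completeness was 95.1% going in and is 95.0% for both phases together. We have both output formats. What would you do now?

Proceed to scaffolding and haplotype comparison with the assembly you have. FALCON-Phase needs modifying when it trims haplotigs to their aligned spans and thereby throws away substantial haplotype-specific sequence. That shows up as a shortfall in minced length and a rise in missing heterozygous k-mers.

Your input totals 1,443.4 Mb. Removing the 8.2 Mb of unplaced haplotigs leaves 1,435.2 Mb, and you recovered 1,435.0 Mb. Only 0.2 Mb is unaccounted for, and the steady completeness agrees with that. Your version has kept essentially everything it placed, so there is no reason to edit the script or phase again.

Use the pseudohaplotypes for scaffolding and annotation, and check duplicated k-mers and BUSCO genes within each phase as routine. For structural differences, align the unzip-style haplotigs to the phased primary assembly. The pseudohaplotypes share copied primary sequence wherever a haplotig is lacking, so they are less suitable for this purpose. Report the unplaced haplotigs separately, and support any proposed gene absence with read depth and long reads across its breakpoints.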